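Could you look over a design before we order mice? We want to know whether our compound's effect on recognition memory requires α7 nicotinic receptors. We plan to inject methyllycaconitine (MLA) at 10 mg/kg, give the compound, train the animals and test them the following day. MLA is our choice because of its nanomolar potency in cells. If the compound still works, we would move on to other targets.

What stands out is that your blocker was picked for potency in cells, while your conclusion depends on what it does in the brain. The evidence is thin, but 10 mg/kg of MLA appears to occupy only about a sixth of brain α7 receptors in mice, probably because it enters poorly. If most stay free, an α7 drug and a drug acting elsewhere could both survive your test. Here is how I would proceed.

First, find out whether MLA works in your hands, since it doesn't behave alike in every lab. Give one group vehicle, another a known selective α7 agonist, and a third that agonist with your MLA dose. Keep the route, timing and task as planned. Should the agonist's gain over vehicle persist, you can learn nothing from MLA's failure against your compound.

Second, as you haven't started, consider basing the blocker and dose on measured brain occupancy. NS-6740 is a workable choice. It is a silent agonist, desensitizing α7 while hardly opening the channel, and 10 mg/kg subcutaneously gives close to full occupancy. One schedule puts it 10 minutes before the agonist and 40 minutes before training. That abolishes the effect of subcutaneous BMS-933043 at 0.3 mg/kg on 24-hour object recognition in male C57Bl/6 mice. It may not transfer to your compound or animals, so run the reference agonist alongside.

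Third, look at whether your compound acts on 5-HT3A receptors. NS-6740 inhibits them at micromolar concentrations in vitro, which would complicate your reading.

Fourth, test whichever blocker you use by itself, preferably where untreated mice show clear memory, so you can spot impairment.

Finally, agree on the interpretation now. A properly controlled block, with MLA or otherwise, supports α7 involvement. A failure of injected MLA is inconclusive by default, so drop α7 only after you have confirmed that the receptors were blocked.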